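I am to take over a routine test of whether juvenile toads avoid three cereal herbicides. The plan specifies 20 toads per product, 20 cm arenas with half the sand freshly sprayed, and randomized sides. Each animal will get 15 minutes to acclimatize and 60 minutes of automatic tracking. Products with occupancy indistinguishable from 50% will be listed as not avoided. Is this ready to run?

What catches my eye is that a lasting label will come from a single early look. Until enough time has passed, something that happens slowly is indistinguishable from something that never happens. I remember this from yeast staining, where a dye reaches the digestive compartment in half an hour in growing cells but needs hours as growth stops. Nobody knows why, but keeping the usual schedule shows dye stranded along the route in cells that can deliver it.

My equivalent is a toad that has not yet moved or picked somewhere to rest. Such animals pull the group toward an even split, so an avoided herbicide could land on the wrong list.

The plan needs changing. Toads can score about 50% in the first hour on a product they clearly avoid over a day, and a confidence interval covers only the period watched. I will record for about 24 hours, with infrared for the dark phase. Scoring frequency matters much less, so one position every 15 minutes will do. I will drop a 2.5 cm boundary strip and confirm visits to both sides. Before classifying any product, I will plot cumulative occupancy and lengthen the run if it has not steadied.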